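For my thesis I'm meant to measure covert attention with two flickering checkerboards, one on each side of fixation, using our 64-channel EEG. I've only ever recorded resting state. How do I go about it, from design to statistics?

Flicker each checkerboard at its own frequency and compare its response when attended versus ignored. On a 60 Hz monitor, try 12 and 15 Hz on/off, counterbalanced across sides, about 5° from fixation. Cue one side centrally and have people detect occasional dimmings there, with 80 four-second trials per side. Plan on about 25 people, after piloting and checking timing with a photodiode.

Send condition triggers and record horizontal EOG so you can reject eye movements. Drop the first second, average the target-free trials within each condition, then Fourier transform the remaining three seconds, which hold whole cycles of both tags.

Confirm each tag at contralateral electrodes around PO7/PO8. The attention effect may lie elsewhere, even ipsilaterally, so compare attended with ignored amplitude across all electrodes using a cluster-based permutation test per checkerboard, correcting for two tests. Plot attended, ignored and difference maps, and check that the effect peaks narrowly at the tag, since spontaneous alpha also shifts with attention.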